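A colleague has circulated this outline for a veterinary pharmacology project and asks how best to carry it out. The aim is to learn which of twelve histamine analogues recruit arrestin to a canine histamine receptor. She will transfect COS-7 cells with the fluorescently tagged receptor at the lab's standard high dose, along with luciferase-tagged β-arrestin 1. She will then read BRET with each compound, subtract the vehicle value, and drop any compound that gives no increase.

The outline needs a baseline check before any compound is dropped. Subtracting vehicle discards the evidence of arrestin recruited before dosing. Such recruitment hides the agonist response of highly expressed human P2Y1 with β-arrestin 2 in HEK293T cells, but whether it does so in this system needs checking. Constitutive G protein activity would not be enough to predict it.

Start by reading vehicle and histamine alongside cells with tagged arrestin alone. If histamine responds well, keep the standard dose.

If the response is flat and vehicle is well above arrestin alone, compare the standard receptor dose with a tenth and a hundredth. Fix the arrestin plasmid and verify constant donor luminescence. Read vehicle, histamine and a suitable inverse agonist at each dose. Masking is shown by a high baseline that the inverse agonist lowers and a histamine response that appears with less receptor. A low baseline and no response at any dose suggests absent or undetectable recruitment instead.

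Screen the twelve analogues once you have a dose at which histamine gives a clear, reproducible rise.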